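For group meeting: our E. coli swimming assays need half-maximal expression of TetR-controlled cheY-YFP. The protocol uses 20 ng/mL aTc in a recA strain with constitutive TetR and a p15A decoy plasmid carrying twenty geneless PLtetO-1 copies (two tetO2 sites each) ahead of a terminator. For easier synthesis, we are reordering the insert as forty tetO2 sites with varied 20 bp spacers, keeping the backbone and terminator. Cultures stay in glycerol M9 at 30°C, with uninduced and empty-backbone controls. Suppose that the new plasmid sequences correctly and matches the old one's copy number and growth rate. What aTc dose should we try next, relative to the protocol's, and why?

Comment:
On paper we have swapped forty operators for forty operators, which argues for staying at 20 ng/mL. At p15A copy number, either plasmid offers several hundred sites, enough to hold a meaningful share of TetR. Copy number and growth match, and the verified sequence and recA background make lost repeats unlikely. What remains is whether each site holds repressor equally well.

Spacing probably changes little. TetR dimers bind their operators largely independently, so we are losing no important cooperativity, and 20 bp spacers leave ample room. Varied flanks may nudge individual affinities, but should roughly average out. Removing twenty short transcripts per plasmid frees some resources too, although unchanged growth suggests that effect is small.

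The larger difference is that our old sites sat inside working promoters. Having no gene downstream does not stop PLtetO-1 recruiting RNA polymerase, and the terminator only acts after initiation. Polymerase and TetR compete for overlapping DNA there. Without inducer TetR mostly wins, so our uninduced controls could look identical. Near half induction, however, active TetR is scarce enough for polymerase to use the cheY-YFP promoter, and it will be occupying decoy promoters as well. The bare operators face no such competition. They should capture more TetR in precisely the range we work in, leaving less for aTc to inactivate. Keeping the old dose therefore risks excess CheY-YFP, and the motor's steep response to phosphorylated CheY could turn a modest overshoot into noticeably more tumbling.

We should go lower, with 10 ng/mL as our first guess. We are reasonably confident of the direction but much less so of the size, which depends on TetR abundance and how long polymerase occupies those promoters, and could be small. Before any swimming assays, we will bracket that guess with 5, 15 and 20 ng/mL plus a saturating dose, and adopt whichever gives half-maximal YFP per cell in glycerol M9 at 30°C.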